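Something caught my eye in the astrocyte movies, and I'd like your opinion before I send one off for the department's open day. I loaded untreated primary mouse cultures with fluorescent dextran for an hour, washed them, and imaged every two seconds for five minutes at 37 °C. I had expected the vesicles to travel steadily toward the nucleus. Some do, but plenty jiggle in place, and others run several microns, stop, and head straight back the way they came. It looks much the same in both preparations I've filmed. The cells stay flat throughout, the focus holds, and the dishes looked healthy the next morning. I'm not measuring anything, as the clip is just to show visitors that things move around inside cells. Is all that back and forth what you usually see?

Yes, that back and forth is normal for endosomes and lysosomes in healthy astrocytes, and the clip sounds ideal for an open day.

After an hour of loading, the dextran is spread through endosomes and lysosomes, many of which carry motors for both directions at once. Dynein pulls them along microtubules toward the cell centre, while kinesins pull them outward, so they run, pause and reverse as the balance changes. The jiggling ones are between runs, tethered or hemmed in by their surroundings. The movement toward the nucleus that you expected is a slight overall bias that builds over tens of minutes to hours, so five minutes mostly shows the local traffic.

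For visitors, play it on a loop at about 15 frames per second, which turns your 150 or so frames into a ten-second clip at 30 times real speed. Add a scale bar, and circle one vesicle that makes a good reversal so that people have something to follow. An MP4 should play on whatever laptop is provided.

A caption could read: "These brain cells have swallowed a glowing dye. Each dot is a tiny package being pulled along tracks by molecular motors, shown 30 times faster than life."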